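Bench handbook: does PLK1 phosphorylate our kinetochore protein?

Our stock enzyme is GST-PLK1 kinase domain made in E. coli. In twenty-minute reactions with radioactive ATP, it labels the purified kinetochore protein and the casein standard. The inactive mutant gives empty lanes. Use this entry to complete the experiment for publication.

1. **Remove GST from half the stock.** A fusion preparation can have extra substrates despite normal casein labelling and an inactive mutant that gives no signal. Mock-treat the other half so that handling is equal.
2. **Clear away tag and protease, then run a stained gel.** Leftover fusion could sustain a misleading band.
3. **Add His-tagged PLK1, ideally also from insect cells.** This tests the result independently of cleavage.
4. **Assay each form on both proteins together.** Match molarity, time and exposure, and titrate to stay linear, because saturation conceals differences.
5. **Divide kinetochore protein counts by casein counts after subtracting background.** This corrects for overall activity. Consistent ratios, with the mutant inactive, support direct phosphorylation in vitro. Selective loss of the kinetochore band means that detectable labelling depends on the tagged preparation. Loss of both bands points to damaged enzyme.
6. **Test the assembled protein complex and any kinase known to target the site.** These show whether the native form is modified and how efficient PLK1 is by comparison. A role in mitosis still needs experiments in cells.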